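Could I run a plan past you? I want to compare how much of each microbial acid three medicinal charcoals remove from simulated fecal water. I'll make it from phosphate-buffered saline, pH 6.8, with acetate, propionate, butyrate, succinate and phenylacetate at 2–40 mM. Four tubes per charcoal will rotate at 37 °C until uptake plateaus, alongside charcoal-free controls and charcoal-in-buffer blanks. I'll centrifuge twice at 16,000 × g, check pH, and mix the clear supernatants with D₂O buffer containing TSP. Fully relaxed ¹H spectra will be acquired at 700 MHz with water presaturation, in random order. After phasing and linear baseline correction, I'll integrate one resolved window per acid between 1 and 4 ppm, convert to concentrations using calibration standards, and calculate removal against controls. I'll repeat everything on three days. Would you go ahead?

The errors worth looking for are those that affect only tubes containing both charcoal and acids, since neither your controls nor your blanks would reproduce them. One is loss of TSP onto charcoal, which would inflate the apparent concentrations and understate removal. However, you add TSP after two hard spins, so very little adsorbent should remain. Enough fines or leached paramagnetic metal to spoil the integrals would probably also show up as broadened lines.

Another is a charcoal shifting the pH, because these acids adsorb more strongly when protonated and saline phosphate is a modest buffer. At pH 6.8 they are all predominantly ionised, and you measure pH after incubation, so a shift would not go unnoticed. Competition is also real, with phenylacetate likely to bind much better than acetate, but every charcoal faces the same mixture, and that competition belongs in a model of fecal water. Running to a plateau keeps slow uptake from masquerading as low uptake.

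Medicinal formulations can release sweeteners or binders that resonate between 3 and 4 ppm, near the phenylacetate methylene signal at roughly 3.5 ppm. That could conceal removal, but your charcoal-in-buffer blanks would expose it. Propionate and butyrate overlap near 2.2 ppm, yet both have separate signals within your range, at roughly 1.05 and 1.55 ppm. With no protein or lipid present, there should be no broad background to defeat a linear baseline.

Finally, presaturation can attenuate signals close to water, but your windows contain carbon-bound protons more than about 1 ppm away, and any small attenuation should cancel against standards and controls. Full relaxation removes the concern that differing relaxation times could imitate uptake, and millimolar starting concentrations leave ample sensitivity at 700 MHz.

I would go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, because each plausible artefact is avoided by the order of your steps, cancels in the calculation, or would appear in a check you already make.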